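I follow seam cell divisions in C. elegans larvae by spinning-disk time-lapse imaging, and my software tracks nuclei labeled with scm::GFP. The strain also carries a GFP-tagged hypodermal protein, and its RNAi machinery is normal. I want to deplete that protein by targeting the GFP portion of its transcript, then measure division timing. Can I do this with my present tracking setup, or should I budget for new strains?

You can probably keep your green tracking marker. Feeding GFP RNAi would hit both transcripts, but a hairpin made in the hypodermis can leave seam GFP visibly intact, even with systemic RNAi working.

Assemble dpy-7syn1, an outron, a few hundred base pairs of sense GFP, an intron spacer, the same fragment reversed and the p10 3′UTR. The promoter matters especially for your movies, because native dpy-7 is weakly active in dividing seam cells, whereas dpy-7syn1 is restricted to the hypodermis.

Identify carriers with a red co-marker. Fix laser power and exposure for each tissue on non-carrier siblings, avoiding saturation. Then collect pilot stacks at every stage you will film, grading each tissue's signal as absent, reduced or unchanged. Compare division timing between depleted carriers and non-carriers.

Do run that pilot, since support for seam sparing is qualitative and findings on spread differ among labs. Should seam nuclei fade, test the array in a sid-1 mutant. Restored fluorescence implicates RNA transport, while persistent fading points to a leaky promoter.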